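Dye-leakage tests exist to show whether particles damage membranes. I read that citrate-coated gold releases dye from lipid vesicles in saline but hardly at all in low salt, possibly because salt stiffens the membrane or clumps the particles.

Boronate columns, which should retain only sugar-bearing protein, can also hold unmodified acidic protein when loaded in the usual strong salt, perhaps because charge repulsion is screened. In both methods, the medium contributes to what gets credited to the sample.

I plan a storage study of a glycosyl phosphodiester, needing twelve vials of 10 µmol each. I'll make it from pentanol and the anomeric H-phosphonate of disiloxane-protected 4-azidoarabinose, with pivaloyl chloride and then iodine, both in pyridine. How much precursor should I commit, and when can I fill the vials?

My arithmetic would also treat the medium as a spectator, though anything that plentiful can turn a faint tendency into a large effect. Pyridine is my saline, except that it acts covalently. It can oust the activated phosphorus group, making N-glycosyl pyridinium salt a major by-product. I could run short of replicates and blame the precursor.

I'll switch both stages to 2,6-lutidine, which is too hindered to attack readily. At about 40% yield, 120 µmol requires 0.3 mmol, so I'll commit 0.4. Coupling with five equivalents of pentanol and 4.5 of pivaloyl chloride needs around 22 hours, tracked by ³¹P NMR. Oxidation in 50:1 lutidine/water and purification come next, so I'll fill vials on day three at the earliest.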